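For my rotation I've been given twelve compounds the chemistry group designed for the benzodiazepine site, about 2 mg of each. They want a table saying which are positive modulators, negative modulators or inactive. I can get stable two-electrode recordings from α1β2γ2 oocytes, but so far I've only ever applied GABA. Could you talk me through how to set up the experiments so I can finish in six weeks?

I'd screen each compound against a low GABA concentration, then run curves. Spend week one finding the GABA EC10 to EC20 and checking that 1 µM diazepam roughly doubles or triples that response. Inject α1, β2 and γ2 cRNA at 1:1:5, because receptors lacking γ2 miss the site.

Make 10 mM DMSO stocks (about 570 µl for 2 mg at molecular weight 350), freeze aliquots and keep DMSO at 0.1% throughout.

In weeks two and three, test 1 and 10 µM on five oocytes from two batches. Get two control responses within 10%, preapply compound for a minute, coapply with GABA for 20 to 30 seconds, then wash for three to five minutes until the control recovers. Apply diazepam last, as it lingers. Retest small inhibitions at EC50, where they're easier to measure.

Use weeks four and five for curves from 1 nM to 10 µM, and check whether 1 to 10 µM flumazenil blocks each effect. Run flat and inhibitory compounds with and without 3 µM flumazenil, starting with any bearing a 4′ halogen on the pendant phenyl. Potentiation at the site may cancel inhibition elsewhere, so look for concentration-dependent falls below a time-matched GABA plus flumazenil control. Test those that stay flat against 100 nM diazepam too, since silent binders will reduce its potentiation. Keep week six for repeats.

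Tabulate percentage change with confidence intervals, potency and flumazenil sensitivity. List compounds that inhibit only with flumazenil separately, as "no net modulation alone, inhibition unmasked by flumazenil". Agree a threshold with the chemists beforehand, such as 20% either way from vehicle.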